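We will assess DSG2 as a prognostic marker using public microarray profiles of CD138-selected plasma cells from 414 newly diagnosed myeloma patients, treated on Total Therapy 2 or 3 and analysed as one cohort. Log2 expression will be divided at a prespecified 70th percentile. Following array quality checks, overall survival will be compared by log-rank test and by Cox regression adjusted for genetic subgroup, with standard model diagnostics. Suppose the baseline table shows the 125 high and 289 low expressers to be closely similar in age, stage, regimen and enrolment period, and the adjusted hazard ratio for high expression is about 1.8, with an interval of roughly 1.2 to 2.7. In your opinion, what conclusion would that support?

Microarrays of CD138-selected cells measure transcript abundance mainly in the malignant plasma cells, so the DSG2 value is largely a property of the tumour at diagnosis. Fixing the cut at the 70th percentile beforehand avoids the inflated effects that come from searching for the best split. Cox regression then compares death rates between high and low expressers within the same genetic subgroup, which matters because DSG2 could otherwise simply stand in for a known risk class such as t(4;14).

Pooling Total Therapy 2 and 3 could create an association if high expressers had disproportionately received the less effective regimen. However, the groups are closely similar in regimen and enrolment period, so any treatment advantage is shared between them. A hazard ratio of 1.8 would require a substantial imbalance together with a large difference in efficacy, and that imbalance is absent. Analysing the patients as one cohort is reasonable.

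In my opinion, the result supports the conclusion that **high DSG2 expression at diagnosis is an adverse prognostic marker in this cohort, independent of genetic subgroup**. High expressers have an estimated 80% greater hazard of death, with the data compatible with an increase of roughly 20% to 170%. The interval excludes no effect, although it leaves the size fairly uncertain, and the similar ages and stages make those factors unlikely explanations. You can report it as a prognostic association with overall survival in newly diagnosed patients treated on these protocols.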